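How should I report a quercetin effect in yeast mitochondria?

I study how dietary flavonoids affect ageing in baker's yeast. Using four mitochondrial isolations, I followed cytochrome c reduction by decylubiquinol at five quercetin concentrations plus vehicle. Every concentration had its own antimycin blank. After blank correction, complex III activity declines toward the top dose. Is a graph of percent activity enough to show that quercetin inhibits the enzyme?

Best answer: No, because a faster blank produces that same graph. Subtraction assumes equal background with the enzyme running or blocked. Quercetin is redox-active and may compete for the substrates, breaking that assumption even in matched blanks.

Retrieve the initial rates without antimycin (T) and with it (B). Make your main figure show T, B and S = T − B against dose in identical absolute units. Calculate changes from each isolation's vehicle, with confidence intervals across isolations, and use ΔS = ΔT − ΔB to see which rate moved.

Falling T with stable B supports inhibition. Steady T with rising B suggests nonspecific electron transfer, so report that the difference shrank because the blank rose. If T falls while B rises, both may contribute. A wide interval cannot establish that T held steady.

If B rises, test quercetin without mitochondria against cytochrome c, quinol and both together, although negative results leave a membrane-dependent bypass possible. Side reactions can also hide true inhibition, so check oxygen consumption before making claims about catalysis.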